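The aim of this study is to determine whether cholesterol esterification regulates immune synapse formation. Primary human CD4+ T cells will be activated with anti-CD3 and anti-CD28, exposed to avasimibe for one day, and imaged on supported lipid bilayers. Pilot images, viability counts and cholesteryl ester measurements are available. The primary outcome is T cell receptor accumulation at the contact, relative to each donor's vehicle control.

Ester depletion will not establish SOAT dependence, because avasimibe also suppresses glucosylceramide synthase (GCS) in these cells. Evidence for this is sparse, and its relevance to synapses needs testing.

We will quantify esters, free cholesterol, and plasma membrane hexosylceramide (HexCer) and ceramide (Cer). To cancel recovery differences, we will calculate for each donor:

R = (HexCer/Cer after drug) ÷ (HexCer/Cer after vehicle).

R consistently below one will suggest GCS suppression, which we will check through NBD-C6-ceramide conversion in lysates. D-PDMP will serve only as a biochemical benchmark, given its own off-target effects.

Attribution will rest on parallel imaging with vehicle, avasimibe, the SOAT inhibitor pactimibe and the selective GCS inhibitor eliglustat. Avasimibe and pactimibe doses will be non-toxic and deplete esters similarly.

- We will favour SOAT if pactimibe alone mimics avasimibe and leaves sphingolipids unchanged.
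- We will favour GCS if eliglustat alone mimics it.
- We will consider both pathways if both drugs do.

Should these controls be unavailable, we will report an avasimibe effect and name GCS suppression as an alternative explanation.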